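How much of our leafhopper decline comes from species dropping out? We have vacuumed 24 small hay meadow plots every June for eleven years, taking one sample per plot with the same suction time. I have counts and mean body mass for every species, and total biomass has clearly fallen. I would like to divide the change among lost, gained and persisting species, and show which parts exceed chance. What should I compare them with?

Each suction sample catches only some of the leafhoppers present, so scarce species come and go in your records even in an unchanged meadow. Measure that noise within each year. Pooling two years and reshuffling with their totals fixed builds the decline into the baseline, so subtracting it would erase a uniform fall.

For each sample of N individuals, draw k from a Poisson distribution with mean N/2, redrawing unless 0 < k < N. Randomly put k individuals in half A and the rest in B. Partition A against B and B against A, and call these lag zero. Then compare years using those same halves, A with A and B with B. Whole samples miss fewer species and would not match your baseline.

Regress each component on lag, with random effects for plot and both years, across 1,000 random subsets that use no plot-year twice. Look for departures from lag zero, in biomass per half-sample.

Evidence that halves mimic field replicates is thin, and clumping could make them understate noise, so check against real duplicates if you can.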